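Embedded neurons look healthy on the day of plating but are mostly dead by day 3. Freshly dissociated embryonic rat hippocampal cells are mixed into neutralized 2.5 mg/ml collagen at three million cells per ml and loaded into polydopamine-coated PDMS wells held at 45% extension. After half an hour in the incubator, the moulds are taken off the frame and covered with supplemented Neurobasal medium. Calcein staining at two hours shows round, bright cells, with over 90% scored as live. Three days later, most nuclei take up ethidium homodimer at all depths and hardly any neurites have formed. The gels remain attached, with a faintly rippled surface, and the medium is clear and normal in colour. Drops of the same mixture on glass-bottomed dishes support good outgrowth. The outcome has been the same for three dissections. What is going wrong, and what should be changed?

The likeliest cause is releasing the moulds after the collagen has set. Relaxing a 45% extension compresses the gel by 31%, and a set network buckles, hence the ripples, and probably transmits the stress to cells. Even rounded neurons can be injured, retain calcein at two hours and die later.

Release as fibrils first appear, about five minutes after loading at room temperature, then gel for 30 minutes at 37 °C. Partly liquid collagen lets fibrils align while sparing neurons. Calibrate the hold by imaging cell-free gels, choosing the earliest release that aligns well. Timing matters more than strain, though 30 to 40% extension is enough.

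The other candidate is toxicity from residual dopamine or uncured PDMS. Post-cure the moulds, rinse thoroughly after coating, and soak overnight in medium.

To distinguish these, split one preparation between unstretched coated wells, your current conditions, early release and glass drops, then stain at 24 and 72 hours. Survival in unstretched wells implicates release, while death there implicates the moulds. If even early release kills, try less extension and slower release, or align cell-free gels and seed neurons on top.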